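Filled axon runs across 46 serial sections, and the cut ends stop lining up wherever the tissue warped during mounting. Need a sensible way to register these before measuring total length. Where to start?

Start by tracing each section separately, then align the tracings using the cut ends and nearby blood vessels as landmarks. Length is summed within sections, so registration mainly establishes which pieces connect. Measure on the unwarped tracings, because elastic registration can stretch the axon.

Check section order and look for flipped sections first. Then work outward from the soma or a good middle section, fitting each neighbour rigidly, first by outline and then by vessels near the axon. Match ends on the bottom face of one section to the top face of the next, using direction, calibre and the pattern of neighbouring ends. Neurolucida handles this well, and TrakEM2 in Fiji is a free option for the images.

Where the rigid fit fails, use BigWarp's thin-plate spline with perhaps 10 to 20 landmarks around the affected area. Fit to vessels and keep the axon ends as an independent check. Treat torn pieces separately, and flag ambiguous joins so you can report length with and without them.

Correct for shrinkage before summing, especially in z, where mounted sections can lose half their thickness or more. Scale each section's z by cut thickness divided by measured thickness. Finally, exclude the artificial segments that bridge misaligned ends, since 45 interfaces can add a lot of false length.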